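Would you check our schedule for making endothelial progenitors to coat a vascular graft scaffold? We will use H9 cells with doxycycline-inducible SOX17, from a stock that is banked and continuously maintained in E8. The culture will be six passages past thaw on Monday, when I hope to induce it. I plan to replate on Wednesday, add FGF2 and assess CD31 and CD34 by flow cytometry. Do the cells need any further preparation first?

Hurrying H9 cells into induction gives needlessly low purity when they come from TeSR, and those cultures should first spend several passages in E8. Yours are banked in E8 and will have had six more passages there, so that concern does not apply. You need no extra adaptation or medium comparison, and can expect around nine in ten cells to become CD31+CD34+.

Aim for 10% confluence on Monday, your day 0. Feed daily with Advanced DMEM/F12 plus 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid. Include 1 μg/mL doxycycline until Thursday, then 5 μg/mL until Saturday.

On Wednesday, give the cells 5 minutes in Accutase at 37°C and transfer them to iMatrix-511 at 18,000 cells/cm² with 5 μM Y-27632. Begin 25 ng/mL FGF2 at that point and continue it until collection, since strong CD31 expression requires it even in E8-grown cells.

Run your two-marker stain on days 5 and 8, and use it to choose when to coat the scaffold. Keep the culture as it is and start on Monday.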